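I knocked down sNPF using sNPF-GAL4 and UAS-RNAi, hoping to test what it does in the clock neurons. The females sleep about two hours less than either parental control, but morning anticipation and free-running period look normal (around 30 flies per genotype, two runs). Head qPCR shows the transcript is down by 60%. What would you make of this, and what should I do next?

The sleep loss looks real, but you can't yet assign it to clock neurons. sNPF-GAL4 drives widely, including in the mushroom bodies, which also regulate sleep, yet it can be barely detectable in the s-LNvs and LNds that make the peptide. Head qPCR mostly reflects non-clock cells, so normal rhythms could simply mean that the clock neurons escaped knockdown. Coverage depends on the line, so check yours in females with a GFP reporter and PDF and PER staining.

I would proceed in this order:

1. Check your existing data for day versus night sleep, bout length and activity per waking minute. Night loss would fit the reported role of s-LNv sNPF, while higher waking activity suggests hyperactivity.
2. Repeat with Clk856-GAL4 for the clock network and Pdf-GAL4 for the LNvs, keeping both parental controls and about 32 flies per genotype. An effect with both points to the s-LNvs, and one with Clk856 alone suggests the LNds.
3. In parallel, add MB247-GAL80 to your original cross. Restored sleep would implicate Kenyon cells.
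4. Stain for sNPF with PDF and PER to confirm loss in the s-LNvs and LNds. If it persists with the clock drivers, add UAS-Dicer-2 or try cell-specific CRISPR before trusting a negative result.
5. Confirm any hit with a second, non-overlapping RNAi, then use tub-GAL80ts (rear at 18°C, shift adults to 29°C) to exclude a developmental effect.

Match age and mating status throughout, since mating alone can cut female daytime sleep by as much as your effect.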